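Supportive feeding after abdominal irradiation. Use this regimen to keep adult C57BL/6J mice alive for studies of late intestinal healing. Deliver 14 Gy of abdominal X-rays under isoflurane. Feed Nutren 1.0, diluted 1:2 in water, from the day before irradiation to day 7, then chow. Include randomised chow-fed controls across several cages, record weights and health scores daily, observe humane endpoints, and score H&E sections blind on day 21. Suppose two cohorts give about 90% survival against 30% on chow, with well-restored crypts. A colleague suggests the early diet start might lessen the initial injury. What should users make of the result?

Let's put the two groups side by side. They share strain, dose and anaesthesia, but one has already had a day of liquid diet when the beam comes on. Could that reduce the injury? Diet can change luminal contents, microbes and crypt cycling, so the idea is reasonable, and because dose–survival curves are steep, modest protection could matter. Still, this is one day of a complete, intact-protein formula, and 14 Gy should kill a large share of crypt cells on either diet. The likelier main benefit comes during the following week, when a damaged gut needs water and easily absorbed calories and tolerates bulky chow poorly.

Now we ask how much protection would defeat our purpose. We want living mice with an injured, healing intestine, so the diet would have to prevent most of the injury. That is unlikely, and the daily weights and health scores offer a rough check that the supported mice went through the acute illness. In later experiments, all arms would receive the same feeding, so a modest effect on initial injury would simply be part of the model.

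The other difference is who reaches day 21. We examine nearly all the supported mice but only the hardiest 30% of the controls. That selection probably flatters the chow group, so we can't use those sections to rank healing between diets. It doesn't affect the survival comparison or the observation that supported survivors restore their crypts.

Users should take the result at face value and adopt the regimen, including the early start: it reproducibly raises survival from about 30% to 90% and supplies animals for late healing studies. It doesn't establish that the diet speeds repair. Anyone wanting to make that separate claim should compare starting before and after irradiation and count surviving crypts at about day 3.5.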